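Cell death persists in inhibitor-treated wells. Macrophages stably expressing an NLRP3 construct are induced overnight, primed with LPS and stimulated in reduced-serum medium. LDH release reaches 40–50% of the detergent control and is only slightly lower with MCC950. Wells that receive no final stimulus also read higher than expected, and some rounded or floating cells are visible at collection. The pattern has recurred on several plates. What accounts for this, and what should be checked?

Most likely, much of the LDH comes from cells dying before the final stimulus. There are three main candidates, in order of likelihood.

- Overnight induction may activate NLRP3 by itself, so MCC950 arrives too late. Reduce the inducer, shorten induction to 4–6 hours, or include 10 µM MCC950 from the start.
- Reduced serum or rough medium changes may be injuring the cells. Use subconfluent cultures, exchange warm medium gently and keep 1–2% serum.
- The construct may resist even early MCC950. Some activating mutations cause this, and so can tags that cluster NLRP3, probably by loosening the closed conformation the drug binds. Compare it with untagged wild-type NLRP3 at similar expression, looking for puncta before stimulation.

One plate should separate these. Compare uninduced cells, induced cells and cells induced with MCC950 present throughout. Photograph them and measure LDH after induction, after priming and after mock or real stimulation.

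Rescue by early MCC950 indicates spontaneous NLRP3 activation, while death in uninduced, unstimulated wells implicates medium, handling or LPS. If death requires induction but persists with MCC950, stain for ASC. Specks suggest resistance or bad inhibitor, so test a fresh aliquot on wild-type macrophages. Their absence suggests expression or inducer toxicity. For a resistant fusion, try 0.5–2.5 µM oridonin or 1.5–6 µM CY-09 before induction, since they bind differently.

Serum contains LDH, so subtract a matching cell-free blank. Replace the medium just before stimulation and spin supernatants to remove floaters. Aim for unstimulated release below about 10% before interpreting inhibition.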